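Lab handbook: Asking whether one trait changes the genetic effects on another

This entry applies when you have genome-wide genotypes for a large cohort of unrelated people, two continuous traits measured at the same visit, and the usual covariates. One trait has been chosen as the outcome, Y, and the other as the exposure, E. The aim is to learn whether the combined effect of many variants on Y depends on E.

Such data arise by observation, so both traits usually reflect genes and either could modify the other. If E contains a genetic value times Y, an interaction score multiplied by measured E predicts Y by construction. This bias survives replication and robust standard errors.

1. Standardize the traits and split participants 80:20, so that training and testing are independent.
2. In discovery, fit Y ~ aG + E + b(G×E) and E ~ dG per variant, with covariates, to obtain weights.
3. In the target set, standardize S_add = ΣaG, S_int = ΣbG and S_E = ΣdG. Stop if S_E barely predicts E, because power depends on it.
4. **Test the product in Y ~ S_add + E + S_int + S_int×S_E + covariates.** S_E lacks the reversed term, while measured E still accounts for the main effect.
5. Exchange the traits, repeat steps 2–4 and correct for all tests. Significance in just one direction supports it if the other had adequate power, but does not prove causation.
6. Simulate null and one-way interactions on your genotypes, because validation so far rests mostly on simulation.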